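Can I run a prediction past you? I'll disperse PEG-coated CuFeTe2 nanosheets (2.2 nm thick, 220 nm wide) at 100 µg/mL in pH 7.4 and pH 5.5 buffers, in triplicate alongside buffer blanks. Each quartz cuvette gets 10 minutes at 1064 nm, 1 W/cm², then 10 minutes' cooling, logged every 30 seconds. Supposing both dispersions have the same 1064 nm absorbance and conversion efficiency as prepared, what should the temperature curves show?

The heat going in depends on laser power, the fraction absorbed and the conversion efficiency, and you have matched all three. Dilute buffers have practically the same heat capacity, so with equal volumes and the same cuvette geometry, heat storage and loss should match too.

What I'd wonder about is whether sheets only 2.2 nm thick stay intact under the beam, especially in acid. Laser fragmentation usually needs intense pulses, though, and I take yours to be a continuous 1 W/cm². Photons at 1064 nm carry only about 1.2 eV, and such thin sheets shed heat into water so quickly that each stays within a tiny fraction of a degree of its surroundings. They really just experience a warm bath. Mild acid could leach some metal over hours, but separating the curves would require losing a substantial share of the absorbance within ten minutes. That seems unlikely for coated sheets at pH 5.5, and any change during cooling would not matter because the laser is off.

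So I'd expect both dispersions to warm quickly at first, then bend towards a plateau, with a rise of very roughly a few tens of degrees depending on volume and spot size. Both should cool approximately exponentially with the same time constant, while the blanks warm only a few degrees from water's own absorption. The pH 5.5 and pH 7.4 curves should overlap within replicate scatter.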